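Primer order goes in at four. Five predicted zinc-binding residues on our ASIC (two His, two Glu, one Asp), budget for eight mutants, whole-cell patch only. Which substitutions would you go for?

Order the five single alanine mutants, the double His-to-Ala, a triple with both Glu changed to Gln and the Asp to Asn, and a quintuple combining that double and triple. The singles show which residues matter, while the combinations catch a site that tolerates losing one ligand. If the quintuple still responds normally to zinc, the prediction is probably wrong.

Alanine gives the clearest answer for singles because it removes the coordinating group entirely. I'd use the gentler amides when changing all three acids, since ASICs rely on carboxylates for proton sensing. If your model splits the five between two sites, use the three combination slots to remove each site and then both. If either histidine matches the conserved one just after the first transmembrane helix (H72 in ASIC2a, H73 in ASIC1a), leave it out of the combinations, as losing it can severely impair acid activation. I'd save charge reversals and cysteines for following up a hit, since they can shift the response even at positions that don't normally contact zinc. A silent alanine puts that contact in doubt, but sites vary, so check it against the combinations and any zinc-bound structure, then try neighbouring candidates.

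For QuikChange-style primers, aim for 25 to 45 bases with the change central and a melting temperature of at least 78 °C by the kit's formula. Remember that the amide changes need their own primers. Where targets fall within one primer's length, order a pair carrying both changes, or the second round will revert the first.

When you patch, get a pH activation curve for each mutant first, then test zinc at an equivalent point, around half-maximal activation. Otherwise a gating shift can look like lost binding. Use CHO or ASIC1 knockout cells if you have them, because ordinary HEK cells carry native ASIC1a currents that could pass for a poorly expressed mutant.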